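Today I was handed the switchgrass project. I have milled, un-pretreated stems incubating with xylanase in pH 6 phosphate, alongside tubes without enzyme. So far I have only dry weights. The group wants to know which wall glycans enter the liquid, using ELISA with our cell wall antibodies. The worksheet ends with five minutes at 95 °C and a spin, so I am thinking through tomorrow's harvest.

My signals will come from glycans that stay dissolved until coating, including pectic material that leaches out without enzyme. Even that brief heating can remove much of the arabinogalactan and rhamnogalacturonan-I signal, probably because protein-linked glycans precipitate. Heating every tube alike would hide this. I will instead ice the digests for 5 minutes, centrifuge and filter them cold, and snap-freeze aliquots for storage at −80 °C. The evidence is limited, so I will heat extra no-enzyme controls and accept heating only for antibody groups where they match unheated controls within replicate variation.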